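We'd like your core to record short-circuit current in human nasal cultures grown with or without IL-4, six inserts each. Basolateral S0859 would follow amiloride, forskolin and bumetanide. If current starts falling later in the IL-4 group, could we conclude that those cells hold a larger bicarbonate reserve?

That inference gives one inhibitor's target sole responsibility for the trace, so any side action would be misread. Catalase similarly exaggerates peroxide's role in honey, because it also weakens another antibacterial ingredient.

In bronchial cultures, S0859 evokes a small transient rise that withstands CFTR block and is inhibited by CaCCinh-A01, suggesting calcium-activated chloride channels. IL-4 increases such currents about tenfold, so I'd suspect that a larger transient could mimic your reserve.

Let us test CFTR-blocked inserts from both conditions against vehicle, and fit your declines after any rise ends. To examine the delay itself, we'd try CaCCinh-A01, confirming that it eliminates the rise without reducing CFTR current. We'd subtract blocked traces only if they regain baseline, since a sustained fall can be real inhibition.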